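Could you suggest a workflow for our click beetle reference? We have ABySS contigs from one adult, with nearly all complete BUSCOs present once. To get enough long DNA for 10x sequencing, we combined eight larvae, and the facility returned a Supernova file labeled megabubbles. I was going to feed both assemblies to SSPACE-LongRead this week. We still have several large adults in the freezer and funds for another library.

Replace that guide first. Sequence one frozen adult, export in pseudohap2 style, and scaffold with just one of its pseudo-haplotypes. Your current file contains alternative alleles, probably more so because of pooling, and scaffolding can insert them as separate loci. Despite your good contigs, expect many or most complete BUSCOs to become duplicated if you use it.

The replacement may still carry haplotigs. Look for BUSCO duplication, regions with half the normal coverage, and a length exceeding that adult's k-mer estimate. If haplotigs are evident, run Purge Haplotigs and repeat those checks before joining anything.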